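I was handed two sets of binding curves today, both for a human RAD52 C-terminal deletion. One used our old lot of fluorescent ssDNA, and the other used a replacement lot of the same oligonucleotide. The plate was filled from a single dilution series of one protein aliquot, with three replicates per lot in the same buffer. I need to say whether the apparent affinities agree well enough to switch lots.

RAD52 preparations can differ in their shares of open rings and weaker-binding closed rings. That varies between labs, so before comparing variants I would check each by cation exchange and electron microscopy, then match forms.

Here, though, one dilution series supplied every well. Both DNA lots met the same mixture, and I am assigning no function to the deleted residues. No separation is needed. I will fit both sets with the same model, calculate the apparent Kd ratio and its uncertainty, and accept the replacement if it meets our usual tolerance.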